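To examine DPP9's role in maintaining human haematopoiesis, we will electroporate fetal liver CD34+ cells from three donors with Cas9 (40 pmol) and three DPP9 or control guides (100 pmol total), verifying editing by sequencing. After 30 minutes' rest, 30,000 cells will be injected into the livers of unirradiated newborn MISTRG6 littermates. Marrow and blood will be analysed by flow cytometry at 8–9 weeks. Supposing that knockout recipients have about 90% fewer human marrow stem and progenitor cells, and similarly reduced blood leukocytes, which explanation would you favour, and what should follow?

I am relying on a transplant method built around human progenitors that can settle in the still-haematopoietic newborn liver and then colonize marrow. Fetal liver CD34+ cells are well suited to this, and MISTRG6 mice support them without irradiation. But do knockout cells keep that ability to migrate?

A migration defect could lower both marrow and blood counts, since blood largely reflects marrow by then. However, it would need to cut seeding roughly tenfold. Cells injected 30 minutes after editing still contain their DPP9 protein, so initial lodging should be normal. Later migration could suffer, but I have little reason to expect so severe a selective defect. By contrast, DPP9 restrains the NLRP1 and CARD8 inflammasomes, giving a direct route to cell death. Cutting toxicity also seems too small, especially if the control guides cut too.

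I therefore favour a cell-intrinsic requirement for DPP9 in progenitor maintenance, probably through preventing pyroptosis, with low blood counts following from that loss. Next, I would co-delete CASP1, CARD8 or NLRP1 and look for rescue, and check whether survivors are enriched for intact DPP9 alleles. Early liver and marrow counts, or intrafemoral injection, would confirm that the deficit is independent of migration.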